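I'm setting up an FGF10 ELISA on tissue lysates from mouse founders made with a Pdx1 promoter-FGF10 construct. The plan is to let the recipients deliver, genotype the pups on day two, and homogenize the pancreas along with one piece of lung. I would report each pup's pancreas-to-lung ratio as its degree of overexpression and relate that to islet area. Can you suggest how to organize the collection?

Normalizing to an organ outside the promoter's advertised domain is customary, but your denominator may itself make transgenic FGF10. Faint, early Pdx1 activity in lung can persist with this cargo, probably because FGF10 preserves the expressing progenitors. Plan on about half of founders having malformed lungs. Those pups may die before you genotype them.

Collect at E18.5 instead, taking lung, pancreas, stomach and duodenum from every embryo. Note swollen lobes and sparse terminal branches. Above all, give each lung lobe its own label, since only one may be affected, and divide it for lysate, RNA and sections.

Report FGF10 per milligram of total protein against the same tissue from nontransgenic littermates. ELISA cannot tell where a secreted protein was made, so add transgene-specific RT-PCR and in situ hybridization at several depths. Co-stain for FGF10 and retained PDX1 as well.

Then tally affected founders, because repeated lung involvement implicates the construct. One half is a loose estimate for visible defects, and your ELISA may flag a different share.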